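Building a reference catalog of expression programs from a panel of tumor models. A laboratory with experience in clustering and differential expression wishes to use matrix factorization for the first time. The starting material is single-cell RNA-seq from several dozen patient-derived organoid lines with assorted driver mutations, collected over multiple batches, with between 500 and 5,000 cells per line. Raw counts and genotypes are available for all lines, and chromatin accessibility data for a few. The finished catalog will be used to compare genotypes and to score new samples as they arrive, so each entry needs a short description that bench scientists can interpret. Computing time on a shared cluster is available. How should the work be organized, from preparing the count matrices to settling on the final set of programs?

I would run consensus NMF (cNMF) on each line separately, then keep the programs that recur across lines. Factorizing everything together tends to recover patient and batch identity.

1. Remove poor cells, doublets and ambient RNA. Give cNMF unlogged, unintegrated counts and about 2,000 variable genes, excluding mitochondrial genes. It handles the scaling.

2. Hold out a fifth of the lines, spanning genotypes and batches. Pilot on three others, where recovering cell cycle programs is a useful sanity check.

3. Run ranks 3 to 15 with 100 starts each as cluster array jobs. Choose ranks by stability and reconstruction error, expecting fewer programs from small lines, and filter outlier solutions at a distance threshold near 0.1.

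4. Cluster programs across lines by overlap of their top 50 genes, starting at about 10 shared genes. Keep groups found in at least three lines and two batches, and average their loadings over a common gene set. List rarer and unmatched ones as provisional, since they may belong to uncommon genotypes.

5. Flag programs tracking depth or dissociation stress, but retain them during scoring to absorb technical signal.

6. Give each entry a name, top genes, a two-sentence description and a confidence level. When pathways reveal nothing, check genomic position for copy number effects and chromatin state for derepression. If coexpression is also weak, especially in chromatin regulator mutants, the factor might reflect variability, though this is uncertain in organoids. At matched depth, test whether its top cells are less alike, and its score tracks within-line spread in PCA better, than for factors refitted after shuffling each gene across cells. If so, describe it as "variable expression, no shared state." Judge its recurrence by these properties, since its genes can differ between lines and fail step 4. Use the accessibility data as support, and allow the label "unknown."

7. Score held-out lines by nonnegative least squares with genes, scaling and loadings fixed. Freeze and version the catalog once programs survive dropping a batch and held-out residuals show no recurring structure. Score new samples the same way.

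8. Compare genotypes using lines as replicates and batch as a covariate, checking first that the two are not confounded.

Per-line analysis misses programs that are uniformly active within a line, so run pseudobulk differential expression alongside it. If small lines give unstable factors, use joint cNMF with equal cell numbers per line, or LIGER if batch effects dominate.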